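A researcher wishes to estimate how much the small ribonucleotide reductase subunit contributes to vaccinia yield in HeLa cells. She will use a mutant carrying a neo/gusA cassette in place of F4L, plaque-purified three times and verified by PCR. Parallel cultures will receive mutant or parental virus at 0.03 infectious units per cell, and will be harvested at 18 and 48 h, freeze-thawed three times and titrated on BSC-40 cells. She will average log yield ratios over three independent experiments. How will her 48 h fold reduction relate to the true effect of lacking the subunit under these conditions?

Her 48 h fold reduction should be a fair estimate of the true effect of lacking F4 under these conditions, within ordinary titration error.

A cassette can alter neighbouring transcription, and a recombinant can carry an unintended mutation. To distort this estimate, however, either would have to cause a substantial yield defect of its own. The genes flanking F4L are dispensable for replication in culture, and a chance damaging mutation is unlikely in a routine targeted replacement. By contrast, losing F4 directly restricts the supply of deoxynucleotides for viral DNA synthesis. A revertant would formally confirm the attribution, but would be expected to grow like the parent.

Three plaque purifications and PCR make residual parental virus unlikely. Matched inputs and identical harvesting make the yields comparable, and smaller mutant plaques on BSC-40 cells still count as one infectious unit each. Averaging the log ratios and converting back gives the geometric mean fold reduction, which measures the cumulative cost of lacking the subunit over multiple rounds of infection.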